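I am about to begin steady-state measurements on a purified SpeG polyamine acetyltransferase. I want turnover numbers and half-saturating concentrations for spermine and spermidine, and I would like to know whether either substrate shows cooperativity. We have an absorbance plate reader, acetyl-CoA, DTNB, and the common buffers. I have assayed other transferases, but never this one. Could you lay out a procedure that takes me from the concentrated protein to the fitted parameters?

What matters most is that SpeG stays with its polyamine through every dilution and that acetyl-CoA starts the reaction. Adding polyamine-free enzyme last can lower apparent efficiency about a thousandfold and turn a hyperbolic spermine curve sigmoidal. Polyamine binds an allosteric site between subunits, which may prime the enzyme.

1. Make 70 mM Bicine pH 8.0 with 40 mM NaCl and 0.01% Triton X-100. Leave out albumin, since it can be acetylated.
2. Bring tag-cleaved, reductant-free protein to 100 µg/mL in this buffer plus 4 mM of the relevant polyamine. Freeze aliquots at −80°C.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine, targeting a final monomer concentration near 1 nM for spermine or 2.5 nM for spermidine.
4. Dilute it twentyfold into polyamine at double each final concentration, spanning up to 1.5 mM final. Include the 10 µM final carryover in your calculations.
5. Pre-incubate 50 µL portions. No required time is established, so extend it until rates are constant.
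6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow at most five minutes at 22°C. Turnover can reach hundreds per second, so cut time or enzyme to keep consumption near 10%.
7. Quench with 100 µL of 6 M guanidine-HCl, followed by 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Measure at 405–412 nm with matched enzyme-free blanks and thiol standards.
8. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K is its half-saturating value, with n free and then fixed at 1. Divide Vmax by monomer concentration for turnover.

Recheck your handling if K is millimolar or spermine looks sigmoidal, although spermidine can remain cooperative. The mechanism is unproven, other assay conditions may contribute, and homologs may differ. Run otherwise identical unprimed reactions, report the addition order, and do not assume that either state represents the enzyme in cells.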